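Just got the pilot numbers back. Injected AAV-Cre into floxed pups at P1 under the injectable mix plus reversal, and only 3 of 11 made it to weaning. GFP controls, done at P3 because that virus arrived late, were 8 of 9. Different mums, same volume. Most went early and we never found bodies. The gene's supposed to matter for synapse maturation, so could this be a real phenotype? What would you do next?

It could be, but my bet is on the anaesthetic at P1. Cre is confounded with age and dam, and if each group was one litter, you effectively have one observation per group.

These are the causes I'd consider, likeliest first.

1. The P1 pups were too young for the mix. If it's medetomidine/midazolam/fentanyl, pups under about 48 hours old can wake normally after reversal and die 12 to 24 hours later, possibly from immature breathing and circulation. Older pups generally tolerate it, which would explain your P3 controls. Inject at 48 to 72 hours after the latest possible birth time, or use isoflurane or brief hypothermia, if approved, should you need P1.
2. The dam neglected them, especially if it was her first litter. Use proven mothers and return pups warm and rubbed with home bedding. Missing bodies tell you little, since dams eat pups whatever they died of.
3. The injection or prep was harmful. The same volume is a bigger load at P1, and high Cre expression can itself be toxic. Match titres and compare buffers and purity.
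4. Deleting the gene is lethal. Expression, recombination and protein loss take days, so this would usually cause a later decline.

Check your records for which drugs were used and when the pups vanished. Losses within 48 hours point strongly to the anaesthetic, injection or dam, whereas pups that thrive and then fade in the second or third week make a phenotype more plausible.

Next, review the losses with your vet. The age boundary is approximate, so try the new timing or anaesthetic on a few pups first. Then repeat at one age, randomising Cre and GFP within each of at least three litters. Identify pups by paw tattoo. Include Cre in non-floxed pups, ideally littermates from heterozygous crosses, to separate toxicity from deletion. Check breathing, colour and milk spots repeatedly through 24 hours, including overnight, then twice daily at first. Weigh daily, and collect failing pups at your humane endpoint so that you have tissue.

If only floxed pups given Cre decline, you have a phenotype, and a lower dose or local injection should let you study synapses in healthy animals. Meanwhile, check recombination in your three survivors, since they may simply be the poorly transduced ones.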